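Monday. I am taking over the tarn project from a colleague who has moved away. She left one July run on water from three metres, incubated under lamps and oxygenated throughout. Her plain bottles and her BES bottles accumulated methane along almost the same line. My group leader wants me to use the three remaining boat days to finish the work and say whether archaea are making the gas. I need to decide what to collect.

More of the same bottles would not answer him. Besides blocking methanogens, BES can drive methane production up in oxygenated lake water, sometimes many-fold and with no sign of active methanogens. So control rate − BES rate = eM − S, with M for methanogenesis, e for the fraction blocked and S for extra net production from other processes. Her overlapping lines could mean that M is tiny, or that S replaced what was blocked. The second reading is only an inference, but rates cannot exclude it.

1. Filters matter most. I need initial and final samples, particularly from plain bottles, for mcrA and methanogen 16S rRNA genes and transcripts. Absence at good detection limits would point to a minor role. Expression alongside a fall under BES would indicate some role without quantifying it.

2. I will set up plain and BES bottles, both lit and dark, plus a bright treatment near 500 µmol photons per square metre per second. If brightness and BES give similar increases, phototrophs become suspects, though light also inhibits methane oxidation. Sterile-filtered water with and without BES will test for purely chemical production.

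3. I will sacrifice triplicates at 0, 4, 8, 16 and 24 hours, reading oxygen each time. Slope tests must be two-sided. Anything longer gets piecewise regression, since net production and consumption can alternate.

4. Relative to recA, I will compare transcripts of phnJ for methylphosphonate cleavage, pmoA for oxidation, and the protochlorophyllide and chlorophyllide reductases. A rise in those reductases under BES would flag effects on other organisms, although the photosynthetic mechanism is unproven.

5. From methane concentrations (C) and carbon isotope values (δ), I will get each treatment's δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial), provided oxidation is negligible. Even values below −55‰ could come from the stimulated source.

All three trips get the full design, because stimulation is too changeable for a standard correction. July goes into the record as "no net effect of BES".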